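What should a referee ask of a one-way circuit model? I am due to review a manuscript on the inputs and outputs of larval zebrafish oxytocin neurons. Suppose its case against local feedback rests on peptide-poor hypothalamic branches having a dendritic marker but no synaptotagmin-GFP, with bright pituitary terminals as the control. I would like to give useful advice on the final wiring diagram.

Ask the authors to test those branches for output with a second vesicle reporter and peptide staining before they exclude feedback. They should express tagged synaptobrevin and tagged synaptotagmin in separate fish, stain both groups identically for GFP and oxytocin, and compare the hypothalamic branches with peptide-rich terminals in each animal.

The reason is that their argument gives the wrong answer in larval Drosophila CCAP neurons. There, midline arbors have abundant dendritic marker and hardly any synaptotagmin-GFP, yet form output synapses containing small clear vesicles. Peptide-rich fibres in the same animal label strongly, just as the pituitary control would. It does not follow that fish neurons do likewise, but the diagram depends on their not doing so.

Any peptide-free segment revealed by synaptobrevin alone is a candidate output, and should be examined by immunogold electron microscopy for clear vesicles clustered opposite a postsynaptic thickening. If both reporters are dark, the authors can claim only a failure to detect output, since synaptobrevin also leaves gaps in the fly arbors.

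Recommend revision, with local feedback drawn as unresolved unless they supply synapse-level evidence.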